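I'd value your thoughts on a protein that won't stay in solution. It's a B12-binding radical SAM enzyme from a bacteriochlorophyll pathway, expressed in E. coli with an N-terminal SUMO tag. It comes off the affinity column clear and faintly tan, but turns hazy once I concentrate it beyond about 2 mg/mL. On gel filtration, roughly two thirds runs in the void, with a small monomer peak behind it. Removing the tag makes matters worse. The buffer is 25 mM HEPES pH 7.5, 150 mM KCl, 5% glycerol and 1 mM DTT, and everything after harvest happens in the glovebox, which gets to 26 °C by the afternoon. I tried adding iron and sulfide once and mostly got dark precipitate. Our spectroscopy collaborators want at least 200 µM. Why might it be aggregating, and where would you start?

My best bet is that most of your protein lacks its cofactors and is only partly folded. A loaded preparation should be distinctly brown or reddish at 2 mg/mL, and E. coli imports too little cobalamin to keep up with overexpression. SUMO is probably keeping the apoprotein barely soluble, with the lean buffer and warm box making things worse.

First, compare the void and monomer fractions by UV-visible spectrum and, ideally, metal analysis. Expect one cobalt and four irons for a single-cluster enzyme. Cofactor enrichment in the monomer, or little in either, points to loading. A fully loaded monomer that aggregates again points to handling.

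I'd make changes in this order:

1. Load it during expression. Coexpress btuCEDFB and the isc operon (pBAD42-BtuCEDFB and pDB1282), with about 2 µM hydroxocobalamin, 50 µM iron and 150 µM cysteine. M9 with ethanolamine encourages cobalamin uptake. Add 0.2% arabinose at OD 0.3, then 0.1 to 0.2 mM IPTG at 0.7, and leave overnight at 18 °C. Include about 50 µM hydroxocobalamin at lysis.
2. Improve the handling. Leave SUMO on, try 300 to 500 mM KCl with 10 to 15% glycerol, and keep samples in chilled metal blocks. Concentrate only the monomer, in short spins with mixing between them.
3. Test for a hydrophobic surface, which is plausible with a bacteriochlorophyll pathway substrate. If loaded protein still clouds, compare small aliquots with and without 0.03% dodecyl maltoside.

The dark precipitate was probably iron sulfide mixed with aggregated protein. If iron remains low, reconstitute cobalamin-loaded monomer at about 20 µM, cold, with 5 mM DTT. Add four to five equivalents of iron slowly, then sulfide likewise, and gel filter after a few hours.

If it still won't concentrate, try an MBP fusion or a homologue from a thermophilic phototroph. For a 70 kDa fusion, 200 µM is 14 mg/mL, so ask your collaborators whether they mean protein or cofactor, and what minimum volume they need.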